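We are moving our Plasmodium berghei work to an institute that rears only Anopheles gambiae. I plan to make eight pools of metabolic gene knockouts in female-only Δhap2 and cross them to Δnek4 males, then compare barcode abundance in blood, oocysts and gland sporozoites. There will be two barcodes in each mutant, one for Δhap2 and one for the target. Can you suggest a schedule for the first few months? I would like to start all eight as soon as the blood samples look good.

With two barcodes per mutant, the donor should supply half the reads at every stage, and meeting that mark in blood does not guarantee meeting it in mosquitoes. In P. berghei crosses to Δnek4 in Anopheles coluzzii, the Δmap2 donor meets it in blood but runs low and very unevenly in oocysts and sporozoites. Δhap2 gives a working screen there, so keep it. It still has to prove itself in your A. gambiae, where a comparable drop would put all eight pools in doubt.

Start with one pool of about 30 mutants and four replicates of 30–50 mosquitoes. Sequence drug-selected blood 5–8 days after transfection, midguts 12 days after feeding and glands at 21 days. Compute donor reads divided by total barcode reads. Count some oocysts as well, since that ratio hides equal losses of both barcodes.

If oocysts are sparse, improve the infection and redo the PCR. If they are numerous but the ratio is low or unstable, retest with another donor. If they are numerous and it stays around 0.5, launch the other seven pools.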